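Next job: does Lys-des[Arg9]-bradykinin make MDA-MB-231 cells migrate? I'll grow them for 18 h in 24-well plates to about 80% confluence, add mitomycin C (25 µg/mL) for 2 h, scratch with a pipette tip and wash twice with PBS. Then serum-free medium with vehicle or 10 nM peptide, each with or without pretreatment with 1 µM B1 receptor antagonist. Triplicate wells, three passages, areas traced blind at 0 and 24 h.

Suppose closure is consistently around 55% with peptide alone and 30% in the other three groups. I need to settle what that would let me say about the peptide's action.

A scratch can close through cell division as well as movement, so the first question is whether the peptide could be acting as a mitogen. To raise closure from 30% to 55% in 24 h, it would have to produce a substantial excess of cells. After 25 µg/mL mitomycin C for 2 h, followed by serum-free medium, little division should remain, making that explanation unlikely.

Mitomycin and serum withdrawal also stress cells, so the peptide might improve closure by keeping them alive. A survival effect large enough to explain this difference would probably show as obvious rounding, detachment or thinning behind the wound edge in the other groups. The existing photographs would reveal that, and without it there is little reason to favour survival over motility.

The antagonist could, in principle, slow cells nonspecifically. However, antagonist alone gives the same 30% closure as vehicle, a level that leaves ample room to detect a fall. It therefore removes the peptide's effect while sparing basal movement. Lys-des[Arg9]-bradykinin is also a potent, selective agonist of the human B1 receptor, so activity at 10 nM and blockade by 1 µM antagonist fit the expected pharmacology.

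These results would support the statement that 10 nM Lys-des[Arg9]-bradykinin stimulates MDA-MB-231 migration in a scratch assay through the B1 receptor, as judged by pharmacological blockade. Closure at 24 h rises by 25 percentage points, or about 1.8-fold, under conditions that suppress proliferation, and the antagonist abolishes the increase without affecting basal closure. The claim concerns movement across a surface, since the assay does not measure chemotaxis or invasion.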